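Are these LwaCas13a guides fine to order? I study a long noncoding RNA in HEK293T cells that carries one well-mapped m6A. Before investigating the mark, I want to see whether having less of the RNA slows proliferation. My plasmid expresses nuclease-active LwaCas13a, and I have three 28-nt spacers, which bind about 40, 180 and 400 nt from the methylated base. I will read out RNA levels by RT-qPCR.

Yes, provided they are unique to your transcript. Covering the methylated adenosine matters when inactive LwaCas13a carries the ALKBH5 catalytic domain on a short linker, because that editor can fail to demethylate from even a few nucleotides away. Your Cas13 is an active nuclease, and its job is to cut the RNA, so no tethered enzyme has to reach the mark. Distance from the m6A is therefore no reason to redesign. Test all three against a non-targeting guide, confirm knockdown by RT-qPCR, and use the best two for your proliferation assay.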